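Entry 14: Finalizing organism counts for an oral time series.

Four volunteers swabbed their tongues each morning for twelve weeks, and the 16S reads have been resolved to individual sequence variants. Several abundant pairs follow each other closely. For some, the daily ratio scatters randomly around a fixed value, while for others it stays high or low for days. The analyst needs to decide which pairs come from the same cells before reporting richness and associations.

Search both members of every pair against whole genomes, and let those matches overrule the ratio. Random scatter can come from different species occupying one patch of tongue. Persistent excursions can come from shared gene copies that coexisting strains carry in unequal proportions.

Confirm each correlation within its volunteer, using counts and fractions. Classify the sequences with an oral reference such as HOMD, measure their identity, and BLAST them against genomes of both taxa and close relatives. Act on the full-length hits as follows.

- If one genome holds both exactly, at distinct loci, and tracking is tight, merge them. Flag any drift as a possible strain mixture.
- If each matches its own taxon but differs from the other's genomes well beyond their internal copy variation (usually up to about 1%), keep both.
- If they are similar and no genome holds both, report richness merged and unmerged.

Revisit any merge whose read ratio contradicts the copy ratio, or where one member is abundant alone. These rules have had little validation, so confirm critical calls with the volunteer's own isolates.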